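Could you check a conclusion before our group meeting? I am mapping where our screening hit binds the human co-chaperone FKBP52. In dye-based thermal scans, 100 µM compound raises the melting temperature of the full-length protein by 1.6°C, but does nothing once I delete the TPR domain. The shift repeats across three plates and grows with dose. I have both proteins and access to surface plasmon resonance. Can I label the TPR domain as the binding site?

That label could mistake a sticky surface for a pocket. A detergent can also give a 1–2°C shift that vanishes with a domain, and nonspecific binding can be reproducible and dose dependent.

Melt both constructs at about 7.5 µM with vehicle, your hit, a known ligand such as FK506, and 100 µM of the detergent CHAPS, matching buffer and DMSO. Subtract each construct's vehicle melting temperature and compare replicate shifts. If CHAPS mirrors your hit, the scans cannot establish a site. Detergents can raise or lower melting temperatures, and reports are mixed, so check the direction and size on FKBP52 itself.

Next, run surface plasmon resonance with twofold dilutions from about 200 µM, if soluble, including the known ligand as a positive control. Fit response against concentration using R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the compound-to-protein molecular weight ratio. Check stoichiometry by titration calorimetry.

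Name the TPR domain only if binding saturates plausibly and the constructs agree. With detergent-like shifts and no plateau, report a domain-dependent interaction without evidence of a specific site over the tested range.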